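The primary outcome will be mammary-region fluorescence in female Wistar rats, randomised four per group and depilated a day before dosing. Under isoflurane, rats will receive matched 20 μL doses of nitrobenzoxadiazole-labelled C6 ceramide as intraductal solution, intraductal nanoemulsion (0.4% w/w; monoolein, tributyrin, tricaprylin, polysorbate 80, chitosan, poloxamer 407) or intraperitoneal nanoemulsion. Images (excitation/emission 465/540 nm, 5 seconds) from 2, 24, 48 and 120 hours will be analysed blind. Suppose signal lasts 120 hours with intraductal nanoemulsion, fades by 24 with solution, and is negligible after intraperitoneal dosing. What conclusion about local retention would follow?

This result would show that intraductal nanoemulsion prolongs local retention of the ceramide label, to at least 120 hours compared with about a day or less for solution. The negligible signal after intraperitoneal dosing would show that this localisation depends on delivery into the duct.

For background fluorescence to explain the result, it would have to be bright, persistent and confined to the intraductal nanoemulsion group. Tissue does autofluoresce at 465/540 nm, but all groups share that background and the same depilation, and the intraperitoneal and faded solution groups show how low it is. The latter also underwent duct cannulation. The glycerides, surfactants and chitosan lack strong chromophores at 465 nm, so any emission from them should be slight beside that of roughly 80 µg of labelled ceramide.

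We will therefore read the persistent signal as retained label and report each group's time course with individual animals shown. Because nitrobenzoxadiazole brightness depends on its surroundings and the label can remain on metabolites, values will be expressed as fluorescence, without conversion to amounts of intact ceramide.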